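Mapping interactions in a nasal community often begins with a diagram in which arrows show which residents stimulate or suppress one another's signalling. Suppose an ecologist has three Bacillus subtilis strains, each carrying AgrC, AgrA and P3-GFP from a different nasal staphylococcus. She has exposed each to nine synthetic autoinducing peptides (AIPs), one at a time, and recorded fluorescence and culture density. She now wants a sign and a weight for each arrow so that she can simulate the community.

The simulation depends most on the signs, and these readings cannot settle them. Some peptides that inhibit a receptor in its own species activate it in B. subtilis. Staphylococcus aureus AIP-III, a native inhibitor of AgrC-I, gives roughly 70% of the cognate response there. Copied into the diagram, that value would turn suppression into strong stimulation. Membrane composition may be responsible, but this is unproven. Each arrow should therefore be established in six steps.

First, measure F, the blank-corrected fluorescence per OD600, in uninduced cells and in induced cells given vehicle or saturating cognate AIP. Basal AgrA activity can hold the cognate signal to about twice vehicle, so raw fold changes make poor weights. Where background is high, examine an AgrA-only strain and adjust the inducer, checking growth and inhibitor responses again.

Second, apply several known inhibitors alone, including noncognate natural AIPs, to reveal which ones activate each reporter.

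Third, score each peptide as (F_sample − F_vehicle)/(F_cognate − F_vehicle). Retain negative scores, which may reflect inverse agonism. Positive scores remain provisional, since native inhibitors can reach one half or more.

Fourth, combine every peptide with cognate AIP, including those that appeared stimulatory. For S. epidermidis group I, a starting point is 1 µM candidate against 200 nM AIP-I. A peptide that increases signal alone and decreases it in the mixture is a partial agonist in this reporter, and its true arrow may be negative.

Fifth, compare strengths through dose–response curves, because quite different agonists can look identical at one high dose.

Sixth, verify every influential arrow in a reporter of the native species. Moving the whole agr operon into B. subtilis does not provide this check, as AIP-III can fail to inhibit there too.

Most signs should survive. However, the evidence covers few peptides and conditions, so new constructs, doses and reading times need a pilot. Where inhibition is already established natively, the arrow stays negative.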